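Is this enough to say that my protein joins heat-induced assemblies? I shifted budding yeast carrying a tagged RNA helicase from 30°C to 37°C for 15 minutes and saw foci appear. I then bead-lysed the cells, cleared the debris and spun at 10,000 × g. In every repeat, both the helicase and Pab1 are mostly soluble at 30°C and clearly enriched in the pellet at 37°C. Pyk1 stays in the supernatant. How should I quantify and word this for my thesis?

Divide the helicase's pellet signal by its supernatant signal, then divide the 37°C ratio by the 30°C ratio from the same repeat. Use unsaturated bands, correct for the share of each fraction loaded, and plot every repeat. Values consistently above one support your claim.

There is a known difficulty with mild heat. A protein can form foci in cells yet fall out of them during lysis, even while Pab1 pellets. When foci come with no pellet enrichment, you need to crosslink cells before lysis to investigate the mismatch. Your helicase itself is enriched in the native pellet, however, so its association survived. You can use the blots you have without adding fixation. Soluble Pyk1 also argues against carryover of intact cells.

Show your counts of foci beside the ratios and write, "At 37°C, the helicase forms foci and becomes enriched in a sedimentable fraction under native conditions." If you want to call those foci stress granules, test colocalization with Pab1 at 37°C, since different structures can share a pellet.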